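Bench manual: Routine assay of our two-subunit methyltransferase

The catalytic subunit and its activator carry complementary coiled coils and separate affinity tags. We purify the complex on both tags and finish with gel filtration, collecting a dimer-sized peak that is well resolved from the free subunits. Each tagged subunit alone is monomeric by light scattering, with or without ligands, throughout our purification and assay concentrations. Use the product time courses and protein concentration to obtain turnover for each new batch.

1. Accept the peak as heterodimer. Stable homodimers can survive this purification, sometimes making up roughly half the pool, but that requires a subunit that pairs with itself. This is why EGFR/HER2 calls for composition measurements and benefits from replacing EGFR's dimerization arm, which selectively disrupts homodimers. Both our subunits remain monomeric alone, so no correction or mutant is needed.

2. Fit the early, linear slope and subtract the enzyme-free blank, to exclude substrate depletion and background.

3. Divide by the molar dimer concentration and report the tethered heterodimer's turnover, since each dimer contains one catalytic subunit.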